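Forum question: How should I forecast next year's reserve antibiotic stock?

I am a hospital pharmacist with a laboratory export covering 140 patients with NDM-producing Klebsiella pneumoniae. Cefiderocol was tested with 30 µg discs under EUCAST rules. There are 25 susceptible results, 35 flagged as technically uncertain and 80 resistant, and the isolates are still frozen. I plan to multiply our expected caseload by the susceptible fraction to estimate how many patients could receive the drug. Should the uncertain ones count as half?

Best answer: A forecast based on 25/140 could leave you badly short of stock, and adjusting the 35 uncertain results would not fix it. In NDM-producing Klebsiella, even zones below the area of technical uncertainty (ATU) can be falsely resistant, so most of your 80 could be susceptible. Minimum inhibitory concentrations (MICs) often lie near the breakpoint, disc brands differ, and the drug's uptake depends on available iron, which varies with the agar.

Ask the laboratory to do the following.

1. Accept the 25 susceptible results outside the ATU and mark the other 115 as pending.
2. Test all 115 by microdilution in iron-depleted, cation-adjusted Mueller-Hinton broth. A validated kit will do, after checking EUCAST's product warnings.
3. Inoculate at 5 × 10⁵ CFU/mL and incubate in air at 35 ± 1°C for 18 ± 2 hours.
4. Read the MIC at the first well with a button under 1 mm or only faint haze, or as the kit directs. Count ≤2 mg/L as susceptible and anything higher as resistant, subject to the current table.
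5. Send some discordant isolates to a reference laboratory, since kits also make errors.

Your forecast is then expected cases × (25 + number susceptible by MIC)/140. State the method beside it, and treat 18% as a provisional lower estimate until then.

The evidence covers few materials and strains and includes no clinical outcomes, so do not borrow a correction factor. Some resistance will be real. To check your own discs, obtain MICs for the remaining 25 too, and tabulate categories above, within and below the ATU. Matching categories divided by all isolates should reach 90%, with your handling of ATU results stated. False resistant calls divided by MIC-susceptible isolates should not exceed 3%. Also report false susceptible calls divided by MIC-resistant isolates.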